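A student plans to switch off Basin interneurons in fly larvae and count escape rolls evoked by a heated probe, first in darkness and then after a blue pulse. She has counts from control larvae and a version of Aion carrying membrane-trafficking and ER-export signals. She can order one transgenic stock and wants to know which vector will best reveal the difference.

The difference equals baseline response multiplied by the fraction suppressed. Suppression levels off as surface channel increases, and trafficking signals reach that plateau with less expression. Beyond it, extra expression can lower the baseline, shrinking the difference. She should therefore start with 5×UAS, since 20×UAS can impair nociception before illumination. Evidence comes from one circuit, so she must first compare dark-reared, retinal-fed larvae with parental and no-retinal controls. An abnormal baseline calls for excluding light leaks and lowering expression. Only a normal baseline with inadequate silencing justifies raising it.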